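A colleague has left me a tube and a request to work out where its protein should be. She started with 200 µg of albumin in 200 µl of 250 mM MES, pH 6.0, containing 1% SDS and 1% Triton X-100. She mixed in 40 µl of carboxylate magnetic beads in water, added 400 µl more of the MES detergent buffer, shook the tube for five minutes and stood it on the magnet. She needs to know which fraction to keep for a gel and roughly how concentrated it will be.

My first thought is that the albumin is still dissolved, since SDS keeps it soluble and gives it the same charge as the beads. Before trusting that, I should recall when this argument fails. In SP3, ethanol is added to about half the volume or more, and denatured protein collects on these beads almost completely, even in detergent at pH 6.0. Under those conditions, reasoning from solubility and charge would send me to the wrong fraction.

Her 400 µl addition, however, was aqueous buffer. There is no organic solvent anywhere in this tube, so nothing is driving the protein out of solution. The ordinary argument holds, and I will tell her to keep the liquid.

The total volume is 200 plus 40 plus 400, or 640 µl. With nearly all 200 µg dissolved, the concentration should be about 0.3 µg/µl, and a 10 µl load will contain about 3 µg. That is ample for Coomassie staining. I will transfer the cleared supernatant to a fresh tube and run it beside 3 µg of the original albumin to confirm the amount.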